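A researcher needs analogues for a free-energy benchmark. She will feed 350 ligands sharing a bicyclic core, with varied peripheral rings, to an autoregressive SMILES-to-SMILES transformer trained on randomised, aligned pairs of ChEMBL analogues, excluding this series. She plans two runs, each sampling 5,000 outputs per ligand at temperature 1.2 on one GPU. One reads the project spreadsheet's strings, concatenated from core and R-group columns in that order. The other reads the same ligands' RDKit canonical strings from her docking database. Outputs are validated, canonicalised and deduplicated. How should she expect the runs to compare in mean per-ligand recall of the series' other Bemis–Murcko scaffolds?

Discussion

Start with what earns recall. A Bemis–Murcko scaffold retains rings and their linkers, so recovering another scaffold in this series generally means preserving the bicyclic core while changing a peripheral ring or its connection. Canonicalising the outputs removes duplicate spellings, but cannot undo differences in which molecules were generated.

Next consider familiarity and sampling. Training on randomised strings means that valid spreadsheet SMILES should be readable, with no special advantage for RDKit's canonical form. Excluding the series removes direct memorisation as an explanation. Temperature and sample count are matched, and although 5,000 draws may exhaust the easiest substitutions, they are unlikely to exhaust the rarer ring replacements. A difference in how often useful edits occur can therefore still show up in recall.

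The remaining issue is atom order. Randomisation might suggest that the model ignores it, but aligned pairs teach the decoder to follow the input's traversal. Writing left to right, it tends to copy an opening stretch before diverging, and each departure affects everything written afterwards. At temperature 1.2, unlikely choices become more frequent, making later material harder to preserve. The beginning of the string is thus likely to be the best conserved part.

Now apply that to the two sources. The spreadsheet consistently puts the core first and the variable groups afterwards, allowing the decoder to secure the required bicycle before exploring peripheral rings. RDKit strings commonly start at a terminal atom and reach the core partway through. That tends to protect a substituent which needs to change while exposing the core to edits that leave the series. Averaging over 350 ligands will not cancel this effect, because all the spreadsheet strings share the same favourable construction.

She should expect higher mean per-ligand scaffold recall from the spreadsheet run. The direction is probable rather than certain, and the size of the gap depends on how strongly this model favours copying its prefix.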